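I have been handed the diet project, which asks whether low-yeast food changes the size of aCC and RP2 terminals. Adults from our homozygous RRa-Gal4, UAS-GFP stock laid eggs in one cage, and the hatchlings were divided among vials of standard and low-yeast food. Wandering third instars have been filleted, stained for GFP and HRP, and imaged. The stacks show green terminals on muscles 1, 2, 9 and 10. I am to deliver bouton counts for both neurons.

Before counting, I want to be sure that both neurons are properly marked. RRa can mislead at this age when the stock has been outcrossed. Offspring with a single driver-GFP chromosome tend to show only aCC on muscle 1, and RP2 appears when there are two. That pattern has not held in every lab, so it is worth checking against one's own images.

These eggs came from the homozygous stock mating with itself. Every larva therefore has two copies, on either food, and the green terminals on muscles 2, 9 and 10 are the check I would have wanted. The concern does not apply, and I can use the existing stacks.

I will code the filenames to hide the diet, choose the same abdominal segments in every animal, and count boutons that I can trace to each labeled neuron. HRP also stains other inputs to these muscles, so I will follow the GFP. Since diet can alter body size, I will measure muscle area too. Then I will average within each larva and compare the diets, accounting for vial.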